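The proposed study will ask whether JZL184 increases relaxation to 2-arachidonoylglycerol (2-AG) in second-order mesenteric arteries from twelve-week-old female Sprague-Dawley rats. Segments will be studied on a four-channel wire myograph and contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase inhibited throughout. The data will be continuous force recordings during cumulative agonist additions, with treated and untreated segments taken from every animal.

Exposure. Segments will receive 300 nM JZL184 or matched vehicle for 40 minutes. This concentration is sufficient to enhance 2-AG relaxation in this preparation. The micromolar range used in cultured cells will be avoided because it may itself reduce tone, inflating the apparent response or leaving too little contraction to measure.

Qualifying control. As the threshold for that effect is undetermined, a few pairs of contracted segments will first receive only inhibitor or vehicle. Force will be followed over the incubation and a complete curve's duration. Greater loss with JZL184 will trigger a lower concentration and a repeat of this control. Comparable tone will allow the main experiment to begin.

Outcome. 2-AG will be added from 1 nM to 10 µM. Percentage relaxation will be integrated over log concentration, and the areas will be compared by a paired test, with the rat as the unit. Anandamide curves will be analyzed identically to assess specificity.

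Decision. With the qualifying control passed, an increased area for 2-AG but not anandamide will be reported as selective enhancement of 2-AG relaxation.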